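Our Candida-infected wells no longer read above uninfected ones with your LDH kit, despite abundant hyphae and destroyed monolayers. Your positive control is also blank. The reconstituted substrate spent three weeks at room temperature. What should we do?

Replace the substrate, which has almost certainly degraded. Once reconstituted, its enzyme and cofactor won't reliably survive three weeks at room temperature, and the blank positive control points to failed detection chemistry. Treat the affected readings as invalid, and review any others taken since the bottle was left out.

Reconstitute a fresh vial and test it before using any samples. Run medium alone, freshly diluted positive control and a detergent lysate of uninfected cells, each with old and new substrate. The control and lysate should develop clear signal within about 30 minutes with the new substrate only. If the lysate works but the control stays blank, the control has also deteriorated and needs replacing. If neither works, check the reconstitution buffer and reader settings against the instructions. Visible colour with a flat reading points to the wavelength or plate setup. If those are correct, send us the lot number and raw readings so we can investigate.

You may be able to rescue the experiment if you kept the supernatants. LDH generally holds for a few days at 4°C once cells and fungi have been spun out, but freezing, particularly at minus 20°C, can reduce its activity. Repeat the infection if the samples are older or you need to compare precisely between runs.

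For that run, include medium blanks, uninfected cells, Candida alone and a fully lysed monolayer for maximum release. Keep serum at 1% or less if the cells tolerate it, since it contributes its own LDH. With this much destruction, test supernatants neat and at 1:5 and 1:10 to stay within the linear range. Should the controls recover while infected wells remain low, sample earlier and spike some lysate into infected supernatant to check recovery, because overgrown, acidified cultures can lose LDH activity.

From now on, freeze the reconstituted substrate in dated, single-use aliquots protected from light, following the storage temperature and time limit on your kit insert.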